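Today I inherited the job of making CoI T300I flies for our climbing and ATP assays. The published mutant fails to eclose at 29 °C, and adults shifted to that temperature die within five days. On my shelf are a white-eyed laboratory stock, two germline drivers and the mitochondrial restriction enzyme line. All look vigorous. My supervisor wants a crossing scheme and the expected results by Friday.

A quick forecast of dying flies with low ATP could be wrong even if I made T300I perfectly. That phenotype needs leucine at residue 109 of another subunit, CoIII. Proline there leaves lifespan, climbing and ATP essentially normal, and proline is what most stocks carry, including tested w1118. Vigor tells me nothing, because leucine alone is harmless.

So I will first sequence the mtDNA coding regions of all four cultures and compare them with the original mutant's. The original came from a germline driver stock, which makes my drivers worth testing, though their labels prove nothing. I need the closest match with homoplasmic leucine 109, and I will request the original lineage if none qualifies.

If a driver matches, I will cross its females to enzyme-bearing males and follow that maternal line throughout, since fathers cannot contribute the leucine. I will confirm homoplasmy at both sites, then backcross mutants and donor controls to the same nuclear background.

Friday's prediction will depend on the genotype. If pilot adults outlive five days at 29 °C, I will recheck CoIII before anything else.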